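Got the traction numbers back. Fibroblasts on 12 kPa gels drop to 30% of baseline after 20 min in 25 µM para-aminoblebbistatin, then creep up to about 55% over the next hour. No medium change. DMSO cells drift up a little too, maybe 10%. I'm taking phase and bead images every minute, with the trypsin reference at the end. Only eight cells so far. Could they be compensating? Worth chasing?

It's worth one control experiment, but I wouldn't call it compensation yet. A rise from 30% to 55% exceeds your DMSO drift, though eight cells can mislead. First check that most individual traces rise, then consider these in order.

1. The measurement or conditions may be drifting, as the controls hint. Register images on distant beads, check focus, and see whether apparent traction rises in cell-free regions. Equilibrate the humidified chamber for an hour beforehand.

2. The cells may be changing shape. Myosin-inhibited fibroblasts often keep spreading, so update the masks and compare area, mean traction and strain energy.

3. Free drug may be falling, especially with PDMS or an oil overlay, so omit those. Intense white light may also inactivate para-aminoblebbistatin, despite its reputed photostability. Whether brief exposures like yours matter is unknown, so shutter between frames and see if a dish imaged only at baseline, 20 and 80 minutes rebounds less.

4. The cells may be recruiting uninhibited myosin, since 25 µM isn't saturating.

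Next time, at 60 minutes, switch parallel dishes to fresh 25 µM, to 75 µM, or back into their own medium, matching DMSO. Suppression by fresh 25 µM suggests drug loss, while suppression only at 75 µM suggests residual myosin activity. If neither works, suspect an artifact or force independent of myosin II.

Aim for about ten cells per condition on each of three days. If the rebound survives fresh drug, stain for phospho-myosin light chain at 20 and 80 minutes and try blocking it with 10 µM Y-27632.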